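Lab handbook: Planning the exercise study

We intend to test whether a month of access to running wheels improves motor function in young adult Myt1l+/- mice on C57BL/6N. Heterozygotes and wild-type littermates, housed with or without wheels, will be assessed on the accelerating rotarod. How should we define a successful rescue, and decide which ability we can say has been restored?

1. Continue trials to a fall or 300 seconds. This line's deficit appears mainly after the first passive rotation, so stopping there could leave nothing to rescue.
2. Also record that rotation's time and the turn count, using the ending time if none occurs. Falls alone cannot show which phase improved.
3. Compare both times across groups. Longer initial walking could offset the deficit without closing the later gap.
4. Define rescue as closing that later gap. Since timing cannot identify a cause, assess weight, grip and beam walking before naming the restored ability.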